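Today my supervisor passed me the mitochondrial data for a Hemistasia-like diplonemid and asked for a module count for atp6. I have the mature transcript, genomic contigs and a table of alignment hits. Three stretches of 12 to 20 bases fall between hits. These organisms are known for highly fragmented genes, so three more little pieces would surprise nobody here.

Before adding three, I need to know whether the hits ended early. Dense A-to-I and C-to-U editing at module ends would leave exactly these holes. For each, I'll take slightly more than a gap's length of genomic flank from both neighbours, in transcript orientation, and extend inward without gaps, tolerating only DNA-to-cDNA changes of A to G and C to T. A convincing fit, beyond a few chance bases, enlarges existing modules and adds nothing to my count. Tiny modules remain possible, so anything unexplained stays unassigned while I search all the DNA with those allowances.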